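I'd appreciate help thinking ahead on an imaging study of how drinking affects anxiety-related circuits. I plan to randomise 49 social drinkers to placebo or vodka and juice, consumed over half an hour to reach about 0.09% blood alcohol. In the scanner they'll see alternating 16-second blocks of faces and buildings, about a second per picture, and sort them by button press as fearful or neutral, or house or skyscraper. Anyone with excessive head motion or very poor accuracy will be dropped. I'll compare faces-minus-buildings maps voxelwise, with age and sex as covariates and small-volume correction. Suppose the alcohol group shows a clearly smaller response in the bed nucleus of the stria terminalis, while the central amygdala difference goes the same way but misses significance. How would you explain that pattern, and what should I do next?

I'll trace the signal from the picture to the group map. First, the picture has to be attended to, so I wonder whether intoxicated people simply engage less. At 0.09%, I'd expect some slowing and a few extra errors, but these judgements are easy and very poor performers are dropped. General inattention also partly subtracts out. To explain a clear reduction, disengagement would need to be substantial or specific to faces, which should show in accuracy and fusiform responses. I think it is an unlikely main cause.

Next, neural activity becomes a blood oxygenation change. Alcohol alters blood flow, and a lower vascular gain would shrink the contrast even after subtraction. However, that should weaken responses widely, so preserved visual and place-selective responses would argue against it. The bed nucleus is also tiny and borders the ventricle, so smoothing mixes in neighbouring tissue and residual motion adds noise. That limits my anatomical precision more than it threatens the direction of the effect.

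Finally, subtraction and thresholding leave information behind. Fearful and neutral faces are pooled, so what survives is face reactivity, which isn't necessarily fear. With about 25 people per group, a true standardised effect of 0.6 would reach even uncorrected significance only roughly half the time. Two similarly dampened regions could easily land on opposite sides of the threshold.

My likeliest explanation is that alcohol dampens the extended amygdala's response to faces, detected in the bed nucleus and plausibly shared by the central amygdala. The pattern doesn't establish selectivity. Next, I'd extract unsmoothed estimates from anatomically defined masks, test the treatment-by-region interaction, and report both confidence intervals. I'd examine faces and buildings separately and check performance, motion and visual responses. To connect the result to anxiety, I'd follow up with an uncertain-threat task, anxiety ratings and a perfusion scan.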